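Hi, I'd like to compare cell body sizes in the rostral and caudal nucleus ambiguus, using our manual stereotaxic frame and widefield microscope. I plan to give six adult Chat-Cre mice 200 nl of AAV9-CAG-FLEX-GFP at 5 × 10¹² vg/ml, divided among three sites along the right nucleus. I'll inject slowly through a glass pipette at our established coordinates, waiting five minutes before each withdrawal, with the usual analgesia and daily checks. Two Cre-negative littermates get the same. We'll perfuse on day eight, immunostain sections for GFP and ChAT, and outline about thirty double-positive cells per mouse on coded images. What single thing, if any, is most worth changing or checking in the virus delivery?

The measurement is the outline of a cell stained for both GFP and ChAT. Delivery therefore matters if it labels the wrong cells, leaves too few visible, or changes their size.

Eight days is early for AAV expression, which usually keeps rising for several weeks. However, the dose is 10⁹ genomes delivered locally, CAG is a strong promoter, and the GFP will be amplified by immunostaining. Only about thirty somata per mouse are needed, with no requirement to fill distant axons. ChAT also shows the cell body independently, so faint GFP need not be mistaken for a small cell. A longer wait would add little.

Cre-independent expression could produce stray green cells, but the ChAT requirement excludes non-cholinergic ones and the Cre-negative littermates will reveal appreciable leak. Spread to other cholinergic neurons would give true double positives, most plausibly in the facial nucleus near the rostral site. Yet about 67 nl per site, injected slowly at established coordinates with a pause before withdrawal, limits spread and reflux. Cells are also selected in sections, where the facial nucleus is recognisable from the same anatomy needed to assign rostral and caudal position. The hypoglossal and dorsal vagal nuclei lie well dorsomedial.

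Injury or GFP overload could swell or shrink neurons, but a glass pipette, small volumes and a moderate dose over a short period make a substantial regional artefact unlikely. Uneven transduction would mainly alter how many cells are available, and three sites spread the coverage along the nucleus. Unilateral injection and daily checks reasonably address the risk to swallowing and breathing.

None of these risks is large enough to justify a change or an extra check in the virus delivery, so the injections can go ahead as planned.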